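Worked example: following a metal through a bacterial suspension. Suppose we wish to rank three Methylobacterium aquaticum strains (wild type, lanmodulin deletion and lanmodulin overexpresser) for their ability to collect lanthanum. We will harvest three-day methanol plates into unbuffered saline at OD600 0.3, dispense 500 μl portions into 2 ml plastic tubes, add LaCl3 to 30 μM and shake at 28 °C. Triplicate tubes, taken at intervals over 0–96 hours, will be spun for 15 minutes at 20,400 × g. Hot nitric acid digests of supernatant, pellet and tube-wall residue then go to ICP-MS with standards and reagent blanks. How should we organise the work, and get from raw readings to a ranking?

Each tube receives 15 nmol of lanthanum, about 2.08 μg, and the three fractions should add up to that amount.

Over four days, metal could leave solution without any help from cells. However, air-equilibrated unbuffered saline is mildly acidic and has no added phosphate, so hydroxide or carbonate precipitation at 30 μM should be slight. Wall adsorption may differ between strains, but it is measured separately and never counted as collection. Cell-free tubes carried through the same spin will confirm the size of this background.

The strains could also differ in biomass at equal OD600, through clumping or storage granules. This would matter mainly for a close ranking, and measuring protein or dry mass in each starting suspension corrects it. Finally, cells may release phosphate that deposits lanthanum on or beside them, which a cell-free blank cannot cancel. This could contribute appreciably at late times, but it is still capture caused by the cells. It means that pellet metal should be called cell-associated, without implying internalisation or binding to lanmodulin.

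In practice, prepare separate triplicate tubes for every strain and time, for example 0, 2, 6, 24, 48 and 96 hours, alongside cell-free tubes and cells without lanthanum. The nominal zero includes the 15-minute spin. Remove a measured volume of supernatant, transfer the pellet, and then acid-extract the emptied tube. Read the digests against acid-matched standards with an internal standard, diluting the salty supernatants so that suppression does not bias them relative to pellets.

Subtract reagent blanks, multiply by dilution and digest volume, scale for any subsampling, and convert using 138.9 ng per nmol. Correct pellets for retained liquid, at most 0.3 nmol per 10 μl, and for cell-free background. Check that total recovery is near 15 nmol, then plot all three fractions against time. Rank strains by corrected pellet lanthanum per starting biomass at a common time, preferably on the plateau, reporting early rates separately and treating differences within the scatter as ties.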